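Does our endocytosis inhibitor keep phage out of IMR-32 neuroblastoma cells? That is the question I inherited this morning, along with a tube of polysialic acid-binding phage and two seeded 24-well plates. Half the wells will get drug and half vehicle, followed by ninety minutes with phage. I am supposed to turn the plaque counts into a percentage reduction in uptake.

A drug that blocks entry may leave binding untouched, so residual surface phage could hide its effect. An acid rinse is tempting, but it can hurt the cells without getting everything off. Protease would give only partial inactivation. Better to saturate the phage with free receptor and rinse it away.

So I'll wash twice with medium, then apply three fresh changes of medium with 1 mg/mL polysialic acid, five minutes apiece at 37 °C in 5% CO₂. Entry can continue meanwhile, so drug or vehicle stays in. Five PBS washes follow, then brief trypsinization, pelleting and two further washes.

Both arms need their own unlysed partners in every run. I'll lyse the other samples for an hour in deoxycholate buffer, having checked that the phage tolerates it, and calculate lysed minus unlysed titer before comparing arms. A large unlysed share means repeating with extra competition.

There is little evidence on how well this transfers between lines. I'll therefore confirm that wells loaded at 4 °C come down to background and that labeled phage remains visible only inside.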